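Dear colleague,

Ancestry maps are meant to show where Neanderthal DNA survives in our genomes. At fine scales, some find extra where recombination is rare, which looks like selection in its favour. Probably those stretches are merely longer and more detectable. Whatever makes a score easier to earn can masquerade as the thing being scored. That brings me to your project.

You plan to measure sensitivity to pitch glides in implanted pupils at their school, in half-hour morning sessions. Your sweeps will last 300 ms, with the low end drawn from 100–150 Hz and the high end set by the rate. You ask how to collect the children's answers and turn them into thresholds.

Your stimuli carry a passenger too, and it could make one answer easier to give. Where the map has segment length, you have overall pitch. Asked "up or down?", listeners answer partly by how high the sound is, and a random base won't cure them. Steep falls can thus earn an "up", which you would mistake for failure to hear the glide.

You have the advantage of being able to match your cases exactly. Play a reference, follow it with a duplicate and a reversal in shuffled order, and ask which was different. With one frequency range for all three, height has little influence. Start practice at 11 octaves/s, as these children's thresholds average about 2.5, several times those of hearing classmates. Let the fitted curves level off well short of perfect, and read each threshold at d′ = 0.77.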